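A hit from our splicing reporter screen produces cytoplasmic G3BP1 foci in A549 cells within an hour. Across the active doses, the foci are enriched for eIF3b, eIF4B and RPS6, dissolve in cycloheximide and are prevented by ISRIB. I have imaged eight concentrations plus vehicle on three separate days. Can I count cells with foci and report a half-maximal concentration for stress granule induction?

Yes, an ordinary dose-response analysis is right. Counting G3BP1 foci goes wrong when a compound makes lookalikes, as madrasin does, that lack translation machinery and resist cycloheximide and ISRIB. Yours contain that machinery and respond to both drugs, so they qualify as stress granules, and vehicle is a suitable baseline for their induction.

Fix your definition of a positive cell, then plot percentage positive against log concentration. Fit a four-parameter logistic curve for each day, check that it reaches a plateau, and report the geometric mean EC50 with its confidence interval.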